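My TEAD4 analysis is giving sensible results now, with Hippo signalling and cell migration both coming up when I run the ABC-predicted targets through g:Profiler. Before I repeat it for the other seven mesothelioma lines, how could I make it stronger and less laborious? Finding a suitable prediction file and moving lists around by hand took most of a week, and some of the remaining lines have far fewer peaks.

I'd use one fixed enhancer-gene map for all eight lines and run everything from a single script. That removes the file hunting and makes the lines comparable.

Build the map by pooling published ABC predictions across many biosamples, keeping their recommended score threshold and original boundaries, and add promoters within about 2 kb of each TSS. In every line, assign the remaining peaks to the gene with the nearest TSS, because link catalogues are incomplete and dropping unlinked peaks discards real signal. The broader coverage should help sparse peak sets, at the cost of some irrelevant links. Check the genome build, since some widely used ABC files are hg19. The gain varies by factor and map, so try it on your finished line first, and if Hippo signalling and migration weaken noticeably, use your current file throughout with the same nearest-gene fallback.

- Automate the transfers with a sample sheet and an R script, using GenomicRanges for overlaps and gprofiler2 to compare with your current results. Save the settings and database version with each run.
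- Set the background to genes that the map could have assigned. Genes with many enhancers or long flanking regions collect peaks by chance, which can flatter terms such as migration, so run the main test with chipenrich, which accepts a custom map and adjusts for locus length.
- Check the sparse lines before interpreting them. Look at the fraction of reads in peaks, TEAD motif enrichment and signal at CCN1, CCN2 and ANKRD1. Weakness in all three suggests a poor ChIP or low TEAD4 expression, and loosening the peak threshold will mostly add noise.
- Compare lines by effect size, and repeat the analysis with the same number of top peaks from each. Otherwise, lower power can look like a lost pathway. Cutting your good line down to that number will show what you can expect to detect.

When choosing individual targets to follow up, favour promoter peaks and strong ABC links from similar cells, since the broad map trades precision for sensitivity. Line-specific ABC predictions are mainly worthwhile if you already have matching ATAC-seq and H3K27ac data. For independent support, test whether your shared targets fall in public mesothelioma RNA-seq after TEAD inhibition or YAP/TAZ knockdown.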